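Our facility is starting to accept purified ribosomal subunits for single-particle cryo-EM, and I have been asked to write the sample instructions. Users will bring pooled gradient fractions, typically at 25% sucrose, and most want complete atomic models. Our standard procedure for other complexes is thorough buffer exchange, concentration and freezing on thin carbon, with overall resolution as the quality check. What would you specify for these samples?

Tell users to retain sucrose throughout. They should dilute a 25% pool sixfold with buffer containing 9.4%, concentrate at the resulting 12%, and dilute tenfold to 1.2% for plunging. Thorough exchange gains contrast but risks aggregated subunits and disordered surface rRNA, even on carbon. Assess the periphery as well as the resolution, because a 2 Å centre can hide such damage. Require a repeat with more sucrose before anyone explains missing rRNA biologically. These values are provisional, especially beyond human 60S, so have users screen around them for clumping and contrast.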